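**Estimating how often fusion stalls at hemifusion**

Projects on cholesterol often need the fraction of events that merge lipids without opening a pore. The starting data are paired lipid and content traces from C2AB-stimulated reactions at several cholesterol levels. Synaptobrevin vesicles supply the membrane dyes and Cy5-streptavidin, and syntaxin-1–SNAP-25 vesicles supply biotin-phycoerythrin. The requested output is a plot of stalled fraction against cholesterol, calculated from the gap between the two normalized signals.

1. Hold off on subtracting the traces. Each amplitude can change greatly when the probes change vesicles, so the gap may reflect labeling. Replicates and leakage controls will not warn you.
2. Build a mirror-image pair at every cholesterol level, because lipid composition may influence the effect. Give its syntaxin-1–SNAP-25 vesicles Cy5-streptavidin and 1.5 mol% each of Marina Blue-PE and NBD-PE, and its synaptobrevin vesicles biotin-phycoerythrin. Remake the original pair alongside, using 1:600 protein:lipid and 4 µM content probes for loading.
3. Confirm that counterparts have comparable sizes, protein incorporation, lipid concentrations and probe spectra, intact and in detergent. An unmatched batch can create a discrepancy by itself.
4. Measure original and mirror pairs in the same session at 0.25 mM lipid per population, and repeat on separate preparations to learn the normal scatter. Add 5 µM unlabeled streptavidin to mask leakage, but omit it from content detergent standards. Where available, use Munc18-1, Munc13-1, NSF and αSNAP as a reference that should be nearly symmetric.
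5. Calibrate dye dilution in both membrane types, because percentage dequenching is not percentage fusion. At several densities, obtain E = 1 − F/F₀ from the donor signal before (F) and after (F₀) detergent, allowing for dilution. One full round between equal vesicles at density x predicts a normalized rise of [E(x) − E(x/2)]/E(x), around 15–20% here.
6. Titrate each content probe into the other, because the response depends on their ratio. One Cy5-streptavidin per two phycoerythrins gives more signal than the opposite proportion.
7. Plot the pairs separately before deciding. If either readout differs beyond normal scatter, report no stalled fraction, including one based on averages. Dye extraction without fusion or uneven vesicle participation could distort the gap, though neither mechanism is established. If both readouts agree, compare the calibrated values, remembering that excess lipid mixing is consistent with hemifusion but does not prove it.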